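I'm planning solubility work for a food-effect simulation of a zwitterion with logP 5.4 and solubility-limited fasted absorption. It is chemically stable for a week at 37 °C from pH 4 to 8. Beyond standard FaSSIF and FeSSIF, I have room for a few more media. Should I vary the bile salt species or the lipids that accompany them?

Your stability range rules out degradation during incubation. The choice turns on which simplification of the real fluid your fitted constants can least tolerate. A model that ignores composition cannot repair an influential omission afterwards.

Standard media simplify twice, using one bile salt and no fatty acid. Which matters more has to be learned by measurement, and the limited evidence points to fatty acid, with bile salt blends changing little. Blends could therefore reassure you while fasted exposure remains overpredicted and the food effect underpredicted.

Vary the lipids. Oleic acid can cost a lipophilic zwitterion half its fasted solubility, and can help or hinder in fed media depending on pH. Add it at 0.53 mg/mL fasted and 6.5 mg/mL fed, with cholesterol at 0.027 and 0.72 mg/mL respectively. Compare against unsupplemented media at pH 6.5 for fasted and pH 5, 6.5 and 7 for fed. Keep the standard and supplemented pairs in separate fits, and simulate both meal states with each.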